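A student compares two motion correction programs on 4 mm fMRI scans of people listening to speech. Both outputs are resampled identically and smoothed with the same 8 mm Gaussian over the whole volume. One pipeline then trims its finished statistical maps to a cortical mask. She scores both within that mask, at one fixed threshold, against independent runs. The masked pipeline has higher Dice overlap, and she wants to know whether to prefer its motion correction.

**When can a cortical mask make such a comparison unfair?**

It can when it restricts which voxels are averaged. At equal width, the restricted smoother averages fewer and may win by doing less.

**Does that happen here?**

No. The mask is applied after identical whole-volume smoothing, so every scored voxel receives the same averaging in both pipelines.

**How should she proceed?**

She should calculate each participant's Dice difference and a confidence interval for the mean, preferring the better program if the advantage holds. A control matched on noise reduction would add nothing.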